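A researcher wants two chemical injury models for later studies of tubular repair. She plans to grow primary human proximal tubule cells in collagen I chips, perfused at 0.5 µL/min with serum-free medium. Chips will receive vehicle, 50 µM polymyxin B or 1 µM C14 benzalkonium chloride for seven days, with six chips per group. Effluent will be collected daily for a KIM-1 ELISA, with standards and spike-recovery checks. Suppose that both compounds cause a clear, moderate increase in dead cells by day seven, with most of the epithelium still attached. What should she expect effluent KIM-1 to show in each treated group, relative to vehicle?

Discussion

The starting point is what produces the signal. KIM-1 is made by surviving, dedifferentiated proximal tubule cells and released when metalloproteinases cleave its ectodomain. Its reputation as an injury marker comes from kidneys, where healthy tubules express almost none. Primary cells have already undergone isolation and expansion, and often express it substantially. Perfused culture may lower that background, but the available increase is probably smaller, and cell death alone does not guarantee one.

Next, consider whether measurement or cell loss could hide a response. The flow yields 720 µL daily, enough for an ELISA and equal across groups. Spike recovery addresses interference from either cationic compound. Most of the epithelium remains attached, so wholesale loss of producing cells is unlikely, although moderate loss could cancel a weak induction. Adsorption to tubing might reduce the doses, but the deaths show that effective exposure occurred.

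The distinction that survives is how each compound injures. Polymyxin B is taken up by proximal tubular endocytosis and accumulates, causing sustained organelle and oxidative stress in cells that remain alive for some time. That gives them the opportunity to make and shed more KIM-1. Benzalkonium is a lipophilic cation that enters membranes directly. At 1 µM, gross detergent lysis is unlikely, but mitochondrial accumulation can impair respiration. Cells may therefore die, or curtail protein synthesis, without mounting much of a KIM-1 response. Similar death counts need not give similar effluent concentrations.

She should expect polymyxin B to raise KIM-1 above vehicle, perhaps modestly and before day seven, and benzalkonium to leave it near vehicle or somewhat lower. The first forecast is reasonably likely, while the second is only somewhat better than even, since stressed survivors could still increase shedding. The one precaution is to interpret each chip's daily output alongside its viable cell count at the endpoint, so that a flat KIM-1 result is not taken as absence of injury or grounds for discarding the benzalkonium model.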